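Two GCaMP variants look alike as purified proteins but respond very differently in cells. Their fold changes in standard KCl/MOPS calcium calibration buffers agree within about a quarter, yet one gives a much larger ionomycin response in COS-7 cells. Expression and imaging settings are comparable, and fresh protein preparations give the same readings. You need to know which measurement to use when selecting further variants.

This mismatch can arise when calibration omits magnesium. Millimolar Mg²⁺ can boost calcium-free fluorescence severalfold while saturation stays constant, and even variants one mutation apart can differ widely in susceptibility. Cells supply magnesium, exposing differences that repeating the original assay will miss.

Measure both calcium endpoints with and without 1 mM free Mg²⁺, accounting for chelation and keeping pH and protein concentration equal. Select on Fsaturated/Fcalcium-free with magnesium, and retest near ties before discarding them. This explanation rests on few sensors, so check that magnesium brightens your weaker responder's baseline more.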